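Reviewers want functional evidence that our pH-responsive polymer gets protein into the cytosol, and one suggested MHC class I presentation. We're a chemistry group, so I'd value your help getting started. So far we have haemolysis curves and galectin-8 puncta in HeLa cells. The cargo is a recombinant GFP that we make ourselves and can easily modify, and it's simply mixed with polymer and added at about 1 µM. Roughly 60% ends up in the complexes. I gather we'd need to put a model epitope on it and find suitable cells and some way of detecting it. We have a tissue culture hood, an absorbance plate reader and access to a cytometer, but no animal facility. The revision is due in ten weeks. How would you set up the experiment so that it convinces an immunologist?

I'd use the ovalbumin 257–264 epitope, DC2.4 mouse dendritic cells and the B3Z T cell hybridoma. B3Z makes beta-galactosidase on recognising this epitope on H-2Kb, so your absorbance reader is enough. Request both lines now, and fuse the epitope, with about 15 native residues on each side, to GFP's C terminus. A fusion ending at the epitope can load surface MHC from outside and mimic delivery, while very short tails may be poorly processed. That length is a starting point, so check in your pilot that cells pulsed at 4 °C for three hours, washed and fixed give no signal. Purify the protein by size exclusion, remove endotoxin and recheck complexation.

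Treat 50,000 DC2.4 cells per well in a 96-well plate with 0.03–3 µM cargo for four hours. Wash, add 100,000 B3Z overnight, then lyse with CPRG substrate and read at 570–595 nm.

Compare complexes with protein alone, polymer with untagged GFP and, ideally, a non-pH-responsive polymer. Match total protein, since 40% stays free. Measure viability and GFP uptake by cytometry, because an immunologist will ask whether you merely increased uptake. Include a minimal peptide titration, with and without polymer.

The strongest evidence for a cytosolic route is losing the signal with a proteasome inhibitor such as epoxomicin, or TAP knockout, while peptide still works. Lightly fix and wash inhibitor-treated cells and their controls to spare the B3Z.

Allow four weeks for reagents, two for piloting and three for three independent repeats. If B3Z is delayed, antibody 25-D1.16 detects the same complex by cytometry, although less sensitively.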